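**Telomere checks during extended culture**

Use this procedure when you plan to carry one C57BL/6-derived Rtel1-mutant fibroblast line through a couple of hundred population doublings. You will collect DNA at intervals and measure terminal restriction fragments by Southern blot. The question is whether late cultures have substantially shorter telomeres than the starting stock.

Fragments from such cells average roughly 10 kb more than the sequenced median repeat tract, which matters when quoting repeat lengths or calling them human-length. Here, one line is compared with itself for a large change, so a gel is suitable.

1. Check DNA integrity, because degradation mimics shortening.
2. Digest equal amounts with HinfI to keep lanes comparable.
3. Run all time points on one pulsed-field gel to avoid differences between runs.
4. Probe for telomeres and compare mean fragment lengths. Report a clear downward shift as shortening, with no correction or sequencing.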